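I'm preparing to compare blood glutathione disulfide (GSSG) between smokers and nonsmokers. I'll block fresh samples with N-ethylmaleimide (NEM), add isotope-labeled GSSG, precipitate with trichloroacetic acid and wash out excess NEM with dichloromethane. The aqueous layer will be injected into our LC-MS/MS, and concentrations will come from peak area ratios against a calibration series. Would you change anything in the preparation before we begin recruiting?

Your preparation can stay as it is. The wash solvent is a concern when GSSG is measured by DTNB cycling with yeast glutathione reductase. There, with extract making up about a third of the reaction, dichloromethane costs about half the rate, and octanol is the better default. You are measuring peak areas by LC-MS/MS, with no reductase step to be slowed, so that effect gives you no reason to change solvent.

Add the NEM immediately after collection, since oxidation of even a little reduced glutathione inflates GSSG. Add the labeled standard before precipitation so that it tracks subsequent losses. After the dichloromethane wash, take the upper, aqueous layer for injection.

Give the calibrators the same amount of internal standard, and make sure they span the expected concentrations. Include the usual blanks and pooled quality controls, check spike recovery, and intersperse smokers and nonsmokers in the run order. Then calculate GSSG from the area ratios, correcting for dilution. Go ahead with dichloromethane as planned.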